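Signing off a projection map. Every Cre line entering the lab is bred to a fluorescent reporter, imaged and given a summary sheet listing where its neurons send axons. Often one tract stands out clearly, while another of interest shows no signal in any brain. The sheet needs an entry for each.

1. Record the empty tract as "undetected by reporter," avoiding "absent" or "minor." Seeing a thick bundle does not prove that you could see solitary fibers.
2. Trace from one hemisphere with a strong Cre-dependent AAV in a second color, because faint, bilateral labeling conceals sparse inputs.
3. Use several source areas and some large injections, as limited coverage can miss projecting cells.
4. Check the location and reporter expression of infected cells to establish whose axons you see.
5. Survey serial sections of both target and tract before signing, since only the terminal branches may show.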